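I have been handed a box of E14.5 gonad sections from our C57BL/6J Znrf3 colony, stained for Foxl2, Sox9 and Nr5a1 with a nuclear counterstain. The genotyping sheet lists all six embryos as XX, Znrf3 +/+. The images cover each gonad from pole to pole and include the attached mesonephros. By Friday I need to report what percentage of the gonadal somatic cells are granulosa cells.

Can I take Foxl2 without Sox9 at face value? I could not in a sex-reversing XY gonad from this colony. There, supporting-like cells become abundant, turn on ovarian genes and seem to reach past the rete, so trimming away rete and interstitium still leaves too high a count. I would need a Pax8 co-stain read down to faint signal, and transcriptomes before trusting the proportions, since no known marker divides the types cleanly.

These embryos, however, are all XX with two normal Znrf3 alleles. They have ordinary fetal ovaries, where supporting-like cells are a small population around the rete. The usual count will do.

I will outline each ovary, leave the rete out, and sample both poles and the centre. I will count Foxl2-positive, Sox9-negative nuclei outside the interstitium, divide by all gonadal somatic nuclei in those fields, and multiply by 100. Each embryo will contribute one value, and I will state the marker definition beside the mean and spread. The slides I have are enough for Friday.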